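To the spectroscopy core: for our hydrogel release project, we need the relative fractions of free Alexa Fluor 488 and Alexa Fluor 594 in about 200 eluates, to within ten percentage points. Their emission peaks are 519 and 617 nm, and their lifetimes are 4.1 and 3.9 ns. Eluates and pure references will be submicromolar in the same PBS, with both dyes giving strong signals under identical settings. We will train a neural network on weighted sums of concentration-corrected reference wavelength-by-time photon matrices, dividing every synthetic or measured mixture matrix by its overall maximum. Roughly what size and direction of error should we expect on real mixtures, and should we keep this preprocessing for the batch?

For independent emitters, a mixture matrix is the sum of the two reference matrices, each multiplied by its dye concentration. Dividing by the overall maximum rescales every element equally, so total brightness is lost but the ratio of contributions survives. The maximum may switch from one dye's peak to the other as composition changes, yet each fraction still gives a distinct pattern.

Unequal brightness would cause bias if the references were separately scaled to their own maxima before summing, because the training weights would then cease to represent concentrations. Here, concentration-corrected references are summed first, and the resulting mixture is normalized exactly as the measurements are. The brightness difference is therefore built into the training data.

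The lifetimes differ by only 0.2 ns and offer little discrimination, but the emission peaks are 98 nm apart. The red tail of Alexa Fluor 488 is included in its reference, so wavelength alone makes the separation well conditioned. Noise can inflate the maximum slightly, but with strong signals this is a small common scaling that barely affects the balance between bands.

What remains is whether real mixtures are additive. At submicromolar concentrations, free molecules are typically more than 100 nm apart, far beyond the few nanometers needed for energy transfer. Absorbance is below about 0.1 even over a centimeter, so differential attenuation and reabsorption could shift fractions only slightly. The shared PBS and identical settings give references and eluates the same quantum yields and detector response. Reference concentration errors do carry through, but a 5% error in their ratio moves an equal mixture by only about 1.2 percentage points.

Keep this preprocessing and run the batch as planned. Expect errors of a few percentage points, probably around one to three, with no systematic direction caused by the normalization. Confidence is high that the ten-point tolerance will be met.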